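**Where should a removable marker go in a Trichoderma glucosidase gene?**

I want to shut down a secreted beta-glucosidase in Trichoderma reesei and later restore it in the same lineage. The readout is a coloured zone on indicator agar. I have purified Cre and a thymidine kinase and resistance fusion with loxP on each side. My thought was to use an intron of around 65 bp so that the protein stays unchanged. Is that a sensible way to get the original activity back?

**Best answer**

Insert just upstream of the start codon instead. The whole cassette can knock out activity from either location, but your restored strain has to live with a 34 bp loxP and whatever cloning sequence lay outside the pair. In a small fungal intron, that can cost a lot of function even though the splice signals are untouched. The loxP repeats may fold and obstruct splicing, but this has not been demonstrated. An upstream scar can be close to neutral.

1. Check that the start codon is well supported. Join your homology arms about 7 bp before it without deleting anything. This cuts the promoter off from the coding region while keeping the neighbouring bases native.
2. Arrange the loxP sites as direct repeats. Draw the allele as it will be after Cre, remove unnecessary linker, and choose an orientation that introduces no start codon.
3. Purify a correctly targeted transformant and verify that it has lost the activity.
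4. Give its protoplasts Cre protein and select on fluorodeoxyuridine. About 60 µg/L final is a starting point from another fungus, so confirm that it suits yours. Plate a control without Cre, since some background is expected.
5. Run PCR with a primer on each side of the site and a third in the cassette, positioned to give three distinguishable products. You want the wild-type size plus the scar. The exact wild-type size means leftover untransformed nuclei, while excised and cassette bands together suggest a mixture.
6. Inoculate equal amounts of several verified excisants, the disrupted parent and wild type. Follow when zones appear and how strong they become, then choose your reading day and cutoff.

Do not skip that last step. The evidence is slim, experience in other labs is mixed, and your gene could be sensitive upstream. Long introns may be fine, and for a permanent deletion this placement issue does not arise.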